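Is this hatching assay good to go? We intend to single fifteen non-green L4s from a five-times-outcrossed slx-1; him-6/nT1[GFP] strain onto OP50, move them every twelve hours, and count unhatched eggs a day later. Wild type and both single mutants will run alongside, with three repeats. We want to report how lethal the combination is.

Best answer: Not yet. Your repeats all trace back to a single balanced strain, and none of your controls tests that. Selecting against a balancer removes the chromosome, but doesn't necessarily remove the consequences of having come from that stock. Repetition can't separate those from the genotype.

With nT1 behind these particular worms, expect nothing to hatch, which would lead you to overstate the interaction as complete lethality.

The same double mutant gives about 15–20% viable progeny when its parents carry hT2 over slx-1. The reason is unknown and few direct comparisons exist, but the hT2-derived animals can found continuing lines. Make slx-1/hT2; him-6, freeze it promptly, and run your assay on first-generation non-green hermaphrodites. If you score the present strain meanwhile, name nT1 and say that it may contribute. Don't assign a zero to the genotype until a different balancer gives it too.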